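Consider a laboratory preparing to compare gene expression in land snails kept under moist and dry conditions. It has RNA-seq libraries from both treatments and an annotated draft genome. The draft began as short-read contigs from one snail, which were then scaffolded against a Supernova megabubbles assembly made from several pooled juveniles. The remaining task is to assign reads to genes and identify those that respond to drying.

A megabubbles export writes out both haplotypes wherever the genome was phased. When it guides scaffolding, these alleles can become separate loci, even if the starting contigs held each gene once. Pooling probably adds to the problem. Many or most complete BUSCOs in such a draft should therefore be expected to be falsely duplicated. Counting RNA reads directly would split them between copies or discard them as ambiguous, hiding real responses. The reference must be settled first.

1. Locate the redundancy. Run BUSCO on both inputs, every intermediate and the annotation, with one isoform per locus. Duplicates that come mostly in pairs suggest alleles. The annotation may reveal duplication that genome mode misses.

2. Compare assembly length, omitting scaffolds under 250 bp, with a k-mer estimate from one snail. Pooled reads can inflate the estimate, and agreement with flow cytometry is no validation, since that measurement includes unassembled repeats.

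3. Replace the guide, which is the decisive step. Assemble linked reads from one snail, export in pseudohap2 style and take one pseudo-haplotype. Whether re-exporting a pool suffices is unknown.

4. Examine that pseudo-haplotype for duplicated BUSCOs, half-depth regions and excess length. If allelic copies remain, apply Purge Haplotigs and measure again.

5. Map raw genomic reads to the nonredundant assembly. Calculate each BUSCO's mean depth, with and without alignments of mapping quality zero, and group genes by their status in the old draft. Divide the duplicated group's median by the single-copy group's. A ratio near one indicates artifacts, while a ratio near two supports real copies that should be kept. Compare the distributions with a one-sided Kolmogorov-Smirnov test.

6. Confirm that a twofold difference is detectable. XY species offer male X-linked genes at half depth. In hermaphroditic snails, halving the reads for a subset of genes gives a rough substitute.

Finally, scaffold again, recheck duplication, reannotate and count the RNA reads.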